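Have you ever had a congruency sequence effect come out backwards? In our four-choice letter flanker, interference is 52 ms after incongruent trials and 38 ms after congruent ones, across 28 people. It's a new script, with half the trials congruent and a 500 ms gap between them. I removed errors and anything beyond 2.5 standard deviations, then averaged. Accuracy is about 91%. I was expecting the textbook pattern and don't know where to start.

I don't run experiments myself, but reversals do occur, and yours could be noise. Start with a confidence interval on each person's difference between the two interference effects. If the interval around the mean of 14 ms comfortably includes zero, there may be no reversal to explain.

With a new script, I would next check the labels. Previous congruency must be assigned within participant and block before any rows are removed, or some trials get the wrong predecessor. That usually dilutes the effect, whereas swapped labels reverse it, so check 20 trials by hand against the letters shown.

Then remove the first trial of each block and trials following errors. Errors cluster on incongruent trials, and interference can be larger just after one. Trim within each participant's four sequence cells, since a pooled cutoff preferentially removes slow incongruent responses. Compare with medians, and see whether errors show the opposite pattern.

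If the reversal survives, keep only trials sharing no letters with their predecessor. Repetitions often inflate the textbook effect, but a flanker becoming the next target can slow consecutive incongruent trials.

For another run, alternate between two separate letter pairs on odd and even trials, keeping each 50% congruent. This removes immediate repeats and the flanker's ability to predict the answer. Showing the flankers about 150 ms before the target tends to strengthen the usual effect.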